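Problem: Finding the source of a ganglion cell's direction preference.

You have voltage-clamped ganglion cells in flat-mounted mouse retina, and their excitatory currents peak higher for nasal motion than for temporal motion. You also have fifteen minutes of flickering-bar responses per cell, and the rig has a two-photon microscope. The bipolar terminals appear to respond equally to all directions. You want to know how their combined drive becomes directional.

Make mapping the individual inputs in space and time your main experiment. Inputs with identical kinetics can generate nearly as much selectivity as a kinetic gradient if they differ in size, orientation or surround. A tilt in the ganglion cell's space-time map reveals kinetic gradients, but each bar drives many overlapping inputs, so spatial differences can vanish in the sum, even under voltage clamp.

1. Image glutamate release across the dendrites. Keep regions small, since merged terminals look falsely wide.
2. Show independent black or white bars, about 20 µm wide, perpendicular to the preferred axis. Update every 20–200 ms, guided by pilot responses, until split-half estimates agree. Add other orientations to separate size from elongation.
3. Average each input's responses after bar onset at each position in 20 ms bins. Read kinetics at the center, width at half maximum at the peak time, and surround strength, extent and timing from the flanks.
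4. Regress each property on position along the preferred axis, accounting for cell and animal.
5. Compare with flashes and moving bars. From where preferred motion enters to where it exits, look for slow inputs giving way to fast ones, fields enlarging, or long axes turning from perpendicular to parallel. Enlarging fields give matching flash kinetics but lengthening motion responses. Surround gradients can run either way.
6. Sum the fitted inputs and predict held-out motion at several speeds. Compute ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from preferred. Equalize each property in turn and measure the selectivity lost.

These expectations come from optimized models, and their prevalence and detectability in tissue are unknown, so let the held-out predictions judge your explanation. Confirm with motion that the terminals are untuned, and test inhibition separately, since it could contribute more than any of these gradients.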